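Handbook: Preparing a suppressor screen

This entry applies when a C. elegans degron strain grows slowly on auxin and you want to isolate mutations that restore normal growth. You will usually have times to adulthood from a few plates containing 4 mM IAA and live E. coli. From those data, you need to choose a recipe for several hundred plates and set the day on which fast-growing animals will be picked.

1. Time development on both IAA and K-NAA, the water-soluble potassium salt of NAA, before committing. Include untagged animals and solvent controls. The two can give different phenotypes and neither is dependably stronger, so do not abandon a strain over one faint response.

2. Try 1 mM first, increasing only for inadequate depletion. At 4 mM, IAA limits bacterial growth, and your picking day could partly reflect underfeeding.

3. Do not substitute NAA in ethanol to recover the lawn. At that high dose it also supports less growth than K-NAA in water, despite delivering the same ion.

4. Match control ethanol using stock ethanol percentage × final auxin concentration ÷ stock concentration. A 250 mM stock in absolute ethanol contributes 1.6% at 4 mM. K-NAA needs only plain controls.

5. Examine equally seeded plain, solvent and auxin plates, because the lawn difference rests on little evidence. Where food is uneven, dispense equal amounts of concentrated bacteria.

6. Set the picking day using the final recipe, and keep its compound and solvent fixed. Changing either could let ordinary animals pass as suppressors.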